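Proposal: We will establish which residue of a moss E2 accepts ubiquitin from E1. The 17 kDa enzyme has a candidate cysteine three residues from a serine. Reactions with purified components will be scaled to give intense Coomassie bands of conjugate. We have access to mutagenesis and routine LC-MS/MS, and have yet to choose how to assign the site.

Review: The choice turns on whether a perishable feature can be observed after processing. That chance is easily underestimated, because damage seldom removes every trace of something plentiful. Even protease-digested brain sections can be usefully restained with antibodies, possibly because small binding targets persist. Here the trace would be diglycine on cysteine, and discounting it might push you to credit the nearby serine.

I recommend direct mapping, since abundant thioester and oxyester conjugates can both yield identifiable peptides after boiling, SDS-PAGE and in-gel trypsin digestion. Confirm this with a known charged E2 and its active-site serine mutant. Exclude DTT and iodoacetamide, include cysteine and serine in the 114.0429 Da search, and demand fragments separating the two positions. Should yields be low, avoid heat losses by denaturing in SDS at room temperature.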